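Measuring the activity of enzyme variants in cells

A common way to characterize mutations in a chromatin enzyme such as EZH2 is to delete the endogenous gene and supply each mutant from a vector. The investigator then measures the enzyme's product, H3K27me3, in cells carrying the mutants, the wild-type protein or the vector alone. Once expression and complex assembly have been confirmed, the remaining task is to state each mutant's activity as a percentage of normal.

These signals arise from two enzymes, EZH2 and its paralog EZH1. EZH1 protein can rise after knockout and fall when EZH2 returns, whether active or inactive. Vector-only cells therefore appear to carry a compensating background that rescued cells lack, and subtracting it understates the mutants' activity.

Set zero with cells rescued by catalytically dead EZH2 that expresses and assembles normally. From the normalized signals, calculate activity (%) = 100 × (mutant − dead)/(wild type − dead).

The evidence for this compensation is narrow and correlative, so blot EZH1 and compare both baselines. If they coincide, either will serve.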